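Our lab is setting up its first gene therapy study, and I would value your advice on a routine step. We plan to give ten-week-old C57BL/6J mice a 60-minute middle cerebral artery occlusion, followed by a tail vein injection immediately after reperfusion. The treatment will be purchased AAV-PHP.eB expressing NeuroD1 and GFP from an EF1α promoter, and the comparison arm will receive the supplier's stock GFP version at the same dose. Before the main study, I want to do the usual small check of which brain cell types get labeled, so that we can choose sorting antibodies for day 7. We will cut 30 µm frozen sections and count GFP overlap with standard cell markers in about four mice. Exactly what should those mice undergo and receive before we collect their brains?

The pilot has to show which cells you will be sorting on day 7, so the question is whether anything in the main study can safely be left out.

Healthy mice would be easiest, and PHP.eB crosses the intact blood–brain barrier well in C57BL/6J, labeling mainly neurons and astrocytes. However, you will inject just as blood returns to ischemic tissue. Altered perfusion and barrier leakage could change vector access, and by day 7 the lesion will have lost neurons and gained reactive glia and macrophages. The pilot therefore needs the stroke and the full interval. Expression may still be rising then, but waiting longer would describe a population you will never sort.

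Could all four receive the stock GFP vector? The shared capsid should give similar cell entry, but you will be counting detectable GFP alongside identity markers. NeuroD1 could change those markers or cell survival, and a two-gene cassette may produce dimmer GFP. The stock vector alone might therefore suggest the wrong antibodies for the treated arm. Using only NeuroD1 leaves the reverse gap, since your panel must serve both arms. Two mice per vector cannot establish a difference between them, but should reveal the major labeled populations.

I would give all four ten-week-old C57BL/6J mice the 60-minute occlusion, followed immediately after reperfusion by tail vein injection, with two receiving NeuroD1–GFP and two the stock GFP vector, using the main study's lots, dose and volume. Perfuse and fix on day 7, then count overlap separately in the core, infarct border and opposite hemisphere.

I expect mostly neurons and astrocytes, possibly with some myeloid or vascular labeling near the lesion. I am confident in the design, but much less sure of the proportions. As precautions, arrange to replace any mouse that dies or lacks an infarct, and check an unstained channel so that autofluorescent macrophages are not scored as GFP-positive.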